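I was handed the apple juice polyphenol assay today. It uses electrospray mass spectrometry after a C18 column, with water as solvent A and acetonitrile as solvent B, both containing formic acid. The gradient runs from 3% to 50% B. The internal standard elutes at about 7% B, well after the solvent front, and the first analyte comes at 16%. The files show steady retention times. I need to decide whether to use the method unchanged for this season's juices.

The standard comes out well ahead of the analytes, so I should consider what is entering the source at that moment. In supercritical fluid chromatography it would be mostly CO2, which can make an electrospray pulse even with make-up solvent. The standard's area could then wander while its retention stayed put, and I would start the gradient a few points under the first analyte's requirement.

But my solvents are water and acetonitrile. This is ordinary reversed-phase liquid chromatography, and 7% B means a mostly aqueous liquid. There is no CO2 expanding on its way to the source, so that reason for raising the start does not apply. Raising it would only push a properly retained standard towards the sugars and salts at the front.

I will keep the 3% start. I will equilibrate the column, run the routine suitability injections, and check recovery and matrix effects in spiked juice as I normally would. If those pass, I will quantify the juices from their analyte-to-standard area ratios.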